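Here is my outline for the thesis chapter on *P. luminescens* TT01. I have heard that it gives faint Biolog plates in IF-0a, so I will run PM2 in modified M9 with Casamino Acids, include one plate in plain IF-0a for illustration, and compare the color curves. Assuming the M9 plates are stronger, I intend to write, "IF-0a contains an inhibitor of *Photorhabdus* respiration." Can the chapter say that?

That sentence claims too much. You can state that TT01 respires poorly in IF-0a, making negatives unreliable, and that supplemented, modified M9 supports respiration on many carbon sources. Inhibition is one possibility, and missing nitrogen, minerals or buffering is another. Your design changes base and supplement together. Compare both fluids with identical dye, cell density, 20 mM mannose and 0.05% Casamino Acids, including mannose-free blanks. A response only in M9 would implicate the base fluid without singling out an inhibitor. Keep the complete recipe, and credit any improvement to it as a whole.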